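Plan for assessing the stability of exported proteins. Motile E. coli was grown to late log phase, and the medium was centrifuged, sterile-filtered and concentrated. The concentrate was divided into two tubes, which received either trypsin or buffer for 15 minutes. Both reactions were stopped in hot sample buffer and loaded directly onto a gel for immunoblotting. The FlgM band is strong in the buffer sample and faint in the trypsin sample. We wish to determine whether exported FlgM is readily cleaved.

We will interpret the two lanes by direct comparison. An untreated control can mislead when trypsin is added to live, washed, flagellated cells. There the enzyme may change how much soluble exported protein leaves the cells or survives their removal, so the two supernatants need not contain the same secreted background.

In this experiment, the medium was cleared of cells and concentrated before it was divided. Both tubes began with the same accumulated FlgM, neither held cells that could release more, and no separation step followed treatment. The buffer tube is therefore a valid measure of the starting material.

We will load equal volumes, measure the full-length band within the linear range of detection, and subtract local background. The fraction remaining is the treated signal divided by the buffer signal. We will calculate it for each independent preparation and report the mean and spread. A reproducible loss will be read as cleavage of exported FlgM by trypsin under these conditions, with no further controls for release needed.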